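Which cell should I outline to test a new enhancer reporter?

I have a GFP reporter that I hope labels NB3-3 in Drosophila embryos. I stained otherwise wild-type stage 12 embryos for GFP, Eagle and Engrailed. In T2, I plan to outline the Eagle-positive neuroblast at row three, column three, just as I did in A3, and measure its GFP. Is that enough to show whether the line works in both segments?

Best answer: In T2 you would be measuring the wrong cell. At stage 12, a thoracic hemisegment has five Eagle-positive neuroblasts to the abdomen's four, and the extra one, provisionally called NB3-4, occupies the spot you describe. Eagle and Engrailed cannot tell it from NB3-3, so repeat the stain with Msh included. Set aside the two Engrailed-positive cells, then outline the only Msh-negative cell of the remaining three. That is NB3-3, immediately lateral to Msh-positive NB3-4. Evidence on how often all five are visible is thin, so check several embryos by hand.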